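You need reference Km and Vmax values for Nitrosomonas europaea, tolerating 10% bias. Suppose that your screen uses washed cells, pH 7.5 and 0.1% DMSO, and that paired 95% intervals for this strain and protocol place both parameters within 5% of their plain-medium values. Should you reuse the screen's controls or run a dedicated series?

Model answer: These controls contain an additive, and a baseline with its own activity can conceal an effect. In one mouse line, DNA inserted to permit later gene deletion already disables the gene, so deletion seems to do nothing.

Such trouble requires the control to differ materially from untouched cells. DMSO at 0.1% can do this, lowering both parameters by 10% to a third despite normal growth, with Nitrosospira multiformis apparently more sensitive. Labs disagree, so each should check against solvent-free curves.

Here that check is already satisfied, since both intervals lie inside the tolerance. Reuse the controls, fit each culture separately, and report means with confidence intervals.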